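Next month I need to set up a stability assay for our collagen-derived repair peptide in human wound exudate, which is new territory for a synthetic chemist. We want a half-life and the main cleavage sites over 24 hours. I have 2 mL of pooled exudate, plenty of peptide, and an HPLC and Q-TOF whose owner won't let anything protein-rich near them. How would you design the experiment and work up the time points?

I'd incubate 100 µM peptide in 50% clarified exudate in PBS at 37 °C, in triplicate 400 µL reactions. Take 40 µL at 0, 0.25, 0.5, 1, 2, 4, 8 and 24 hours. Run a small pilot first, as exudate can destroy peptides in minutes. Include peptide in buffer and exudate alone, and handle it as infectious.

Quench into three volumes of cold acetonitrile with 1% formic acid and an internal standard. Chill, spin at 16,000 g for 10 minutes, evaporate the supernatant and desalt on C18. Agree this cleanup with the instrument's owner. If they prefer 30 kDa ultrafiltration, first bring samples to 6 M urea with 0.1% trifluoroacetic acid, since urea alone recovers exudate peptides poorly, probably through binding to proteins or the membrane.

Check recovery at time zero, since collagen-like peptides can coprecipitate. If it's poor, use 3 to 5% final trichloroacetic acid instead.

Fit parent loss to first-order decay, and assign cleavage sites from MS/MS of the earliest fragments, searching without enzyme specificity.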